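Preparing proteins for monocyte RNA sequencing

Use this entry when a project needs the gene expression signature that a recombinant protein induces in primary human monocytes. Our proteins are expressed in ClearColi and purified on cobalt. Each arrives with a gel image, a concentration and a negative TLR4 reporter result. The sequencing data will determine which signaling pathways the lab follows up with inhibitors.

1. Schedule polymyxin B cleanup despite the negative result. TLR4 reporters miss other bacterial stimulants, probably lipoproteins, whose signature could send you after the wrong pathways.
2. Dialyze into phosphate-buffered 150 mM NaCl, pH 7.4, and adjust to 1 mg/ml. Reserve untreated material for comparison.
3. Wash 200 µl of resin per milligram twice in endotoxin-free PBS, then mix with the protein continuously for 8 hours at room temperature. Pilot stability and recovery, because these conditions have little validation.
4. Remove the beads, sterile-filter, requantify and freeze aliquots. Otherwise, lost protein could resemble cleanup.
5. Titrate both samples at matched concentrations on THP-1 NF-κB reporters with added TLR4, MD2 and CD14, using 50,000 cells in 100 µl. Ordinary reporters may respond weakly even when they detect synthetic lipopeptides well.
6. Read viable-cell fluorescence at 24 hours against buffer, ultrapure LPS and lipopeptide controls. If the working dose exceeds buffer, use fresh resin or mammalian expression.
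7. Sequence monocytes given an identically processed empty-vector preparation too, because removal may be incomplete.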